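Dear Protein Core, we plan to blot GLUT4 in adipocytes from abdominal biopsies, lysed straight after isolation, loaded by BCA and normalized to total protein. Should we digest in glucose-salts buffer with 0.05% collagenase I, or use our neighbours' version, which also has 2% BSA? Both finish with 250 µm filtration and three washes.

Dear colleagues, your reference is a total that you will credit entirely to the cells. Any measurement that accepts several materials overstates the one it is named for. A mitochondrial "aggregate" pellet, for example, can include easily dispersed material, possibly incompletely extracted membrane.

Your extra material would be BSA. Adipocytes hold little protein, and just 5 µL of the second buffer carries 100 µg of albumin, so you would underload and underestimate GLUT4.

Take the first recipe. Three washes do not reliably clear BSA, which can also give a false band at 60–65 kDa, near GLUT4. Digest for 45–60 minutes at 37°C and keep the washes albumin-free too. Yield appears unaffected, but the evidence is thin, so compare both recipes on your first biopsy.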